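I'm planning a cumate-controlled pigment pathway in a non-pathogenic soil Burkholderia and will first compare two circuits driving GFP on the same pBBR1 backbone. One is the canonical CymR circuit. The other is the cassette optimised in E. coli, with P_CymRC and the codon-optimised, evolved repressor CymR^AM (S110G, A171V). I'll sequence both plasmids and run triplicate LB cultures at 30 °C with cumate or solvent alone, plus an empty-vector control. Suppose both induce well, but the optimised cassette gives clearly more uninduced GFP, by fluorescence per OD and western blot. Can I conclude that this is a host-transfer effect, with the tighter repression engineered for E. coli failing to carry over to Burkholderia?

First I need to know whether the extra uninduced GFP is real. The empty vector accounts for autofluorescence, and the western agrees without depending on fluorophore maturation. Sequencing excludes a damaged operator or repressor in the starting plasmids. Medium, temperature, solvent and backbone are matched, and both circuits induce well, so both repressors are made and respond to cumate. I can accept that the optimised cassette has higher basal output in this strain.

A host-transfer effect is a larger claim, because it says the relationship between these circuits changes between E. coli and Burkholderia. I have measured only one host. I am supplying the other half from the word "optimised", but that describes improvement over the cassette's own starting design, in its own vector and assay. That starting design need not be my canonical circuit, and selection for dynamic range or specificity does not guarantee lower absolute leak.

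My two constructs also differ in promoter and operator arrangement, repressor sequence and codon usage, and possibly in translation signals. If P_CymRC is simply stronger, it could give more uninduced GFP with equally good fractional repression. If the cassette makes too little repressor for this backbone, it could leak in either organism. In both cases I might see the same ranking in E. coli, with nothing lost in transfer. Poor repressor expression in a GC-rich host is plausible, but my data would not favour it over these alternatives. Induced-to-uninduced ratios would help with promoter strength, yet would still say nothing about the other host.

Since pBBR1 replicates in E. coli, I can run these same two plasmids there under the same conditions, comparing basal output and fold induction. An advantage for the optimised cassette that disappears or reverses in Burkholderia would support host dependence, whereas a similar disadvantage in both would point to the construct.

I'll add that comparison before drawing the conclusion. Without it, I run a real risk of blaming the host for leak that this plasmid would show anywhere.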